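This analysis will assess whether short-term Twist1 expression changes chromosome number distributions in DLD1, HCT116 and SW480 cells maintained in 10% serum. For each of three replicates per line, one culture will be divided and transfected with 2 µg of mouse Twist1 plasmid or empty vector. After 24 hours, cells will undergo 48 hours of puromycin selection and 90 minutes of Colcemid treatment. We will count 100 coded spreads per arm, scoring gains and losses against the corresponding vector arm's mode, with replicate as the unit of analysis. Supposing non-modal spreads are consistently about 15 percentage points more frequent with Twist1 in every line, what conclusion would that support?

I picture a cell from the starting culture, already carrying whatever chromosome changes it acquired during passaging. Could that drift be credited to Twist1? Its relatives go into both arms, and each replicate is scored against its own vector mode, so earlier drift is shared. Fresh drift would have to add 15 points in three days, always favouring Twist1, across three lines. That is implausible, especially in the normally stable DLD1 and HCT116.

The cell then takes up DNA, begins expressing it and spends two days in puromycin. I wonder whether this stress causes segregation errors or leaves too little time to divide. Vector survivors undergo the same treatment, and cells in 10% serum should manage roughly two divisions in 72 hours, even with some slowing. That allows an error in one mitosis to be counted at the next, while Twist1 should still be expressed.

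Finally, Colcemid holds the cell in mitosis for at most 90 minutes. This collects its existing chromosomes without allowing another cycle to change their number. Spreading can lose chromosomes, but I see no good reason for a consistent 15-point bias between identically prepared, coded samples.

I would conclude that short-term mouse Twist1 expression increases chromosome number heterogeneity among dividing cells in all three lines, consistent with induced numerical chromosomal instability. The counts would not identify the mechanism or show that the altered cells persist, but the matched comparison supports attributing the increase to Twist1.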